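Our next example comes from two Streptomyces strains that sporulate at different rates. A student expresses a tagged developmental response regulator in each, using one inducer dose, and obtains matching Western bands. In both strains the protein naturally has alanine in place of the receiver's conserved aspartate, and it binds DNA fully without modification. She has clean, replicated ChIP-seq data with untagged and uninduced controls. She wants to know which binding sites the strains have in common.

Look at that alanine. This protein lacks the residue that a sensor kinase would phosphorylate, and it binds DNA perfectly well without it.

Why does that matter? When binding depends on phosphorylation, matching bands can conceal a roughly fivefold gap in the phosphorylated fraction, and shared sites can drop off either strain's list. You would then run both strains at low and high induction and read the results against Phos-tag measurements. Evidence for that effect is mixed, so with such a regulator you should check for it using a kinase-deficient mutant.

Our student has no phosphorylated fraction to worry about, and she has already matched abundance. Her single dose is appropriate. She should call peaks against her controls with the same criteria in both strains, say enrichment above four and an irreproducible discovery rate below 0.05, and intersect the lists. As in any comparison, she should look at enrichment wherever a site narrowly misses the cutoff. Then she can examine the remaining differences for absent genes or altered promoters.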